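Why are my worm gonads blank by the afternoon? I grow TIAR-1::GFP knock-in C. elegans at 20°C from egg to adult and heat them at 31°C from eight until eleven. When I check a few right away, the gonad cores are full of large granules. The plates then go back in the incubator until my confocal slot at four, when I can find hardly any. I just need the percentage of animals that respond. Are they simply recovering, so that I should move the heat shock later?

Yes, move it later. Core granules disappear over about four hours of recovery, and your worms are waiting five.

Blank cores do call for another explanation when animals have been reared at 24°C. Such worms seldom form large core granules at all, although their oocytes and heat-shock reporters still respond. Yours develop entirely at 20°C, and you can see the granules at eleven, so your culture routine can stay as it is.

For a four o'clock slot, pick mid-L4s between five and seven the previous evening and keep them fed at 20°C. Put the sealed, seeded plates into the 31°C bath at one, leaving a control plate in the incubator. Take them out at four and image directly. If you have many plates, offset their start times.

Sort the cores into large, small and no-granule categories using cutoffs from heated and unheated pilot images. Skip perinuclear P granules and tally oocytes separately. Divide the animals with large core granules by the total scored. You should get roughly 90% after heating and very few without it.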